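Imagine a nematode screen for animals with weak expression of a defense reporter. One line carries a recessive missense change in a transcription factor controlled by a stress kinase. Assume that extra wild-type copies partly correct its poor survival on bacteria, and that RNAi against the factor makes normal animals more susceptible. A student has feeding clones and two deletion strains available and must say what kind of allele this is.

**Do these observations establish a loss of function?**

No. A gain of function can give all three. The worm allele atf-7 P58S does so while actively holding its targets down, probably by escaping the phosphorylation that would relieve repression.

**Which experiment best separates the two readings?**

Knock the factor down in the missense line as well as in normal animals, each beside an empty-vector control. Score the reporter and survival separately, since expression can recover while survival improves only partly. Reversion shows that the mutant product causes the defect. An unchanged result counts only once the knockdown is verified.

**How should the deletions inform the verdict?**

Compare them with the missense homozygote and the missense/deletion heterozygote. A simple loss should be no worse than a null. Also measure endogenous targets in deletions and wild type, with and without bacterial challenge, because normal resting expression can conceal lost induction. The student should leave the allele unclassified for now, and call it a loss only if it is no worse than the deletions and verified knockdown fails to revert it.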